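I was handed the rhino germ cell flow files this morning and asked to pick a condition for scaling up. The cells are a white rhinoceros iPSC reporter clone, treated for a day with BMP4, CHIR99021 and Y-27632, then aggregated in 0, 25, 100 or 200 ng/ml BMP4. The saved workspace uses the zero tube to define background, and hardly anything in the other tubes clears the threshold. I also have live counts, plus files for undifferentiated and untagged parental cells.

Files like these can arise when the tube used for background holds the most germ cell-like cells. After a day of BMP4 and WNT activation, some lines need no more added BMP4 and are inhibited by it. A threshold placed above the zero tube then makes everything look like failure.

My first job is therefore to rebuild the gate from the undifferentiated and untagged cells. Then I'll score all four doses as contenders, recording percentage and yield (positive fraction × live cells per aggregate). Zero may well come first.

Before scaling up, I'll repeat the series with zero replicated as fully as the rest, and sort on day 4. I want SOX17, TFAP2C, POU5F1 and NANOS3 present and SOX2 down. If induction stays weak, I'll drop IWR1, forskolin and bpV singly at the best dose before increasing anything.

Support for this suppression is slim, so my repeat has to decide it for this clone. Even a win for zero wouldn't make BMP signaling dispensable, and BMP4 stays in the first day's medium.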